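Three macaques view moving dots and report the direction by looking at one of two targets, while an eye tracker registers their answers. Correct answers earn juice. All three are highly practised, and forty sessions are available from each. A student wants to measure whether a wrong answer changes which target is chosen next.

Most people would first count repeats after all errors. Why might that mislead?

Disengaged stretches spent choosing one target contribute disproportionate errors, potentially turning switching into apparent repetition.

What would reveal this?

Error weights remain positive across lags, and repetition increases along error runs.

What should the main analysis be?

Fit a hidden Markov model with logistic motion and bias terms per state. Estimate history weights from confidently engaged trials, keeping their actual preceding trials. Switching is not guaranteed, so test it against identically processed simulations containing state changes without history effects.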